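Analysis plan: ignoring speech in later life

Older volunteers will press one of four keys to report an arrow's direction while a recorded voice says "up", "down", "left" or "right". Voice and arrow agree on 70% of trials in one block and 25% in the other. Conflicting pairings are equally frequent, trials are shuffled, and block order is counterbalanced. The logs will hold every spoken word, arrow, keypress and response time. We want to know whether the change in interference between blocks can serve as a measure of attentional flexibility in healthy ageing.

We must first test whether simple memory explains the change. A spoken word can retrieve the keypress made when it was last heard, speeding the response if that key is needed again. That occasion is often several trials back, so previous-trial covariates miss it.

With k responses and congruent proportion p, the keys match with probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. The gap is 0.6 in our 70% block and zero in our 25% block, so retrieval alone could mimic flexibility.

1. Before any exclusions, we will locate each word's latest earlier occurrence within participant and block, at any lag and with any arrow.
2. We will code `match` as +0.5 if the response made then is required now, and −0.5 otherwise.
3. We will code congruency as ±0.5 for the current trial (`cong`), previous trial (`prev_cong`) and last occurrence (`last_cong`).
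4. We will remove each word's first appearance per block, and trials with an error on the current trial, previous trial or last occurrence.
5. If block position moderates the congruency-by-block interaction, we will analyse first blocks separately.
6. We will fit a multilevel response time model with `cong * block_type`. On identical trials, we will separately add `cong * prev_cong`, `match` and `cong * last_cong`, recording the interaction and its confidence interval each time.
7. We will fit `match` together with `cong * last_cong`, which represents retrieved control states, then drop each and compare fit. They cannot be fully separated, because two congruent occurrences of a word always share a response.

Support for this account is limited and varies between laboratories, so we will check whether adding `match` shrinks the interaction by about 0.6 times the matching benefit.

If the interaction disappears, retrieval of the latest episode suffices, and we will not call the score flexibility. Any remainder could reflect either control or learned word-response contingencies, which this design cannot distinguish.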